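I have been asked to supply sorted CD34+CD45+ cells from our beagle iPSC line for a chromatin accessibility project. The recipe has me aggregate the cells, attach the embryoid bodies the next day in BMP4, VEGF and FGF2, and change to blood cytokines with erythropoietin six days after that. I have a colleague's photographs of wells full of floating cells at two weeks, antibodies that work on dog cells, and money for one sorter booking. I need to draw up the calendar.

The photographs tempt me to book late, as would human schedules that harvest near day 12. But in this dog system, CD34+CD45+ cells are most evident on days 6–7 and can be gone by day 9. They are already emerging when the cytokines go in. Those two-week floaters are probably mostly erythroid, so I will aim for day 7, counting plating as day 0 and aggregation as day −1.

That window comes from one protocol and apparently one line, so I should check ours on the bench analyser. I will stain on each of days 5 to 9, keeping floating and adherent cells separate. For each fraction, yield is viable cells per well multiplied by the double-positive fraction. Sampling every third day could skip the peak altogether.

For the booking itself, I will plate three batches, eight, seven and six days beforehand. I expect the best to be the one whose first round cells appeared about a day earlier. I will divide the number of cells requested by the pilot yield per well and add spare wells for sorting losses. Extra days cannot make up a shortfall.

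At the day 6 feed, I will spin down the floating cells and return them. At harvest, I will combine them with the gently dissociated attached layer unless the pilot argues otherwise, because emerging cells may not have let go. Both steps are untested precautions.

I will gate live singlets carrying both markers. CD34 alone would admit endothelial-like cells, and CD45 alone would admit more mature blood cells.

Finally, I will put an aliquot in methylcellulose and score it 14 days later, expecting mostly small erythroid colonies with some macrophage and mixed ones. The tubes will be labelled as primitive-like progenitors, since these markers do not demonstrate definitive stem cells.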